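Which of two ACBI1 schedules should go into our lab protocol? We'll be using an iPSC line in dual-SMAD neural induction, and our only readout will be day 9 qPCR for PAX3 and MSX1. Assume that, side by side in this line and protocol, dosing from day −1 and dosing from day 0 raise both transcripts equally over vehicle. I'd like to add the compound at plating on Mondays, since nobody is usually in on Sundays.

Add ACBI1 with the induction medium on Monday, and renew it at every daily feed until you collect RNA on day 9. Keep the concentration and culture conditions that your comparison refers to, and put the vehicle wells on the same calendar.

The start day becomes a problem in cultures where dosing from induction misses a response that earlier dosing brings out. H1 cells in monolayer dual-SMAD induction behave that way, and a 24-hour lead is the sensible default for anyone who has no comparison of the two schedules.

In your case, both starts give the same increase in the very line, protocol and transcripts that you will be scoring. That settles the choice for this assay, whatever makes the earlier dose matter elsewhere. A Sunday visit would cost time and compound without improving your measurement.

Normalize PAX3 and MSX1 to your usual reference genes, report them relative to vehicle, and write day 0 into the protocol as the first dose.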